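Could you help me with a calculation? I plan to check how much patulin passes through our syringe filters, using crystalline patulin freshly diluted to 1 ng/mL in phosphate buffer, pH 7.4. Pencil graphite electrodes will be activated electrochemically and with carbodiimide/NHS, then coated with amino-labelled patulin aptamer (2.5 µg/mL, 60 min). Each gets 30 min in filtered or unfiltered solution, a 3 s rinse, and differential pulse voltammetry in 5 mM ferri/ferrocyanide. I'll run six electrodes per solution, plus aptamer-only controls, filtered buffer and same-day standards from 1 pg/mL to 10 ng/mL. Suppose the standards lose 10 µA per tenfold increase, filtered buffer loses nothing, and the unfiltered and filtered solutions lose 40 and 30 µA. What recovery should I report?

The calculation depends on the shape of the calibration. Current loss rises with the logarithm of concentration, so dividing 30 by 40 µA to get 75% would be incorrect. The difference between the signals gives the concentration ratio: the filtered solution loses 10 µA less, and at 10 µA per decade that is one tenfold step. Both readings fall within the standards, since 40 µA corresponds to 1 ng/mL and 30 µA to 0.1 ng/mL.

Other mycotoxins could, in principle, bind the aptamer or foul the graphite and be counted as patulin. To alter this result, however, they would have to produce several microamperes of signal and differ between the two solutions. Crystalline patulin in clean buffer offers no realistic source of such contamination. The filtered buffer also loses no current, which argues against interference from material shed by the filter.

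Patulin degrades more readily at pH 7.4 than in acid, so decay could masquerade as filter loss. Explaining this difference would require about 90% to disappear from the filtered portion alone. In plain phosphate at room temperature, decay takes roughly days, whereas these solutions are fresh and incubate for 30 minutes. Any small loss should affect both portions similarly.

The recovery to report is therefore 100 × 10^((30 − 40)/10), or about 10%, corresponding to roughly 0.1 ng/mL in the filtrate and a 90% loss on filtration. Calculate the confidence interval on the current difference, including uncertainty in the slope, and then convert it. For illustration, ±1 µA would give about 8–13%. State the membrane type, filtered volume and starting concentration alongside the result, because adsorption sites can saturate and recovery may be higher with more patulin.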